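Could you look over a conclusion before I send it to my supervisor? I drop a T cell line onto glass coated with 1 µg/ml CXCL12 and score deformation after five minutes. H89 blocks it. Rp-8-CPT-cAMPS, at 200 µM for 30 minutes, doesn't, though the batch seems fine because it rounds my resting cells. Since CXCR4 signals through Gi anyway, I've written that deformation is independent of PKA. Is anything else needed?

Yes, try coating at 0.3 µg/ml before you send that. Your rounded resting cells are the clue. The Rp compound has to beat cAMP to its binding sites, and it may manage that at rest but lose after a strong stimulus. H89 acts at the ATP site and avoids that contest. Nor does Gi settle things, because CXCL12 gives CEM T cells a quick, partly calcium-dependent burst of cAMP.

Run both coatings side by side with your current drug treatment, making sure vehicle cells still deform clearly on the lighter one. Score each group against its own unstimulated cells.

Next, film cAMP and PKA biosensors at ten-second intervals after adding soluble CXCL12, titrated separately. Also try cell-permeant Ht31, which disrupts PKA anchoring, at 20 µM for one hour on your original coating, alongside its inactive control.

If the lighter coating reveals inhibition, PKA activates before deformation and Ht31 agrees, write that PKA contributes and show both doses. The competition explanation has only indirect support from one line, so look for PKA escaping the drug at high CXCL12. Deformation despite suppressed PKA would justify exploring other H89 targets.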